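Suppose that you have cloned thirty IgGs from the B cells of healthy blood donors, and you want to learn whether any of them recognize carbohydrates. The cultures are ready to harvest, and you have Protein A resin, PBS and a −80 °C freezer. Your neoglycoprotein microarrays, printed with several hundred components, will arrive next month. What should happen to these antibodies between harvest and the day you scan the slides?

Put a stabilizer into each antibody before its first freeze. Plain buffer feels like the cleanest choice, but IgG frozen that way can gain binding, probably through aggregation or partial unfolding. The result may be a few bright spots that look just like specificity.

Begin at purification. Even minutes in strong elution acid can cause similar trouble, so neutralize promptly, and follow with preparative size-exclusion chromatography if you can. Take an antibody against a known protein through everything as your control. Measure concentrations before adding anything, and save unfrozen references, profiling them early if storage will drag on.

Now add either one volume of 1 M trehalose to four of antibody, for 0.2 M, or one volume of 10% bovine serum albumin (BSA) to nine, for 1%. Multiply your concentration by 0.8 or 0.9, respectively. BSA is convenient if your binding buffer contains it, but it interferes with absorbance, chromatography and labeling. Trehalose avoids that. Whether it competes with glucose-binding antibodies is untested, so use BSA or try both for those. Freeze 20 µL aliquots quickly, store them at −80 °C, and thaw each once in water.

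Next, let the slide tell you about quality, because damaged antibody can give a normal analytical size-exclusion trace. Look at dinitrophenylated BSA and the Kdo trisaccharide for freezing damage. Acid damage can also show on highly charged glycosaminoglycans and a galactose disaccharide on one particular linker. On an unfamiliar array, find the equivalents by comparing fresh and deliberately stressed control.

Be suspicious of binding that tracks charge, needs one linker or appears in your control. Trust families of related glycans more. Set aside clones that hit only vulnerable spots, knowing you may lose a real binder, and retest valuable ones after preparative size exclusion or fresh expression. Confirm hits independently.

Finally, the evidence is narrow. It does not cover months of storage, other buffers or other isotypes, so check those against unfrozen material. Do not expect a stabilizer to undo existing damage.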